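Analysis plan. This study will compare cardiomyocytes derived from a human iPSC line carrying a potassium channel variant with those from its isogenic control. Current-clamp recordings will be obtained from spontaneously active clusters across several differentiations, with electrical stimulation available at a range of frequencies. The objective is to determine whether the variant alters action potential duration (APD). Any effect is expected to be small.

Spontaneous and paced APD90 will both be primary endpoints, each tested at 0.025. Stimulation equalises rate but may erase a real difference, probably by interrupting diastole before the lines' voltages separate. We will therefore also analyse take-off potential and maximum upstroke velocity in each mode.

The paced endpoint will use 1 Hz, or the slowest rate controlling both lines, with lower rates added where feasible. Higher frequencies preferentially exclude clusters with long APDs.

Because the extent of masking is unknown, an exclusively spontaneous difference will be checked against cycle length before being accepted or rejected.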